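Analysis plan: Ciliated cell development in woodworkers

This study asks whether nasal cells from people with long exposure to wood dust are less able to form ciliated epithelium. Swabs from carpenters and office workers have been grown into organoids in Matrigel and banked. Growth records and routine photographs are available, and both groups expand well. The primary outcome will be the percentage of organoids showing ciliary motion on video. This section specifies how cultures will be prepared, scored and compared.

The natural first choice is to transfer well-grown cultures directly into differentiation medium, as is done for lung organoids. Those are already hollow, whereas most nasal organoids remain solid during expansion. Because cilia form on the inner surface, a solid organoid probably has no space for them and may show little motion whatever the donor's occupation. We will therefore enlarge the lumens before inducing differentiation.

1. About ten days after passage, designated day 0, we will record the hollow fraction and lumen diameters for each donor.
2. Cultures will then receive Advanced DMEM/F-12 supplemented solely with HEPES, GlutaMAX and penicillin/streptomycin stocks at 1% each, renewed on day 2. All growth factors and inhibitors, including DAPT, will be withheld.
3. On day 4, we will verify that both lumen measures have risen. Feeding will continue every two days with complete PneumaCult-ALI containing its supplements, heparin, hydrocortisone and 10 µM DAPT.
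4. On day 14, an observer blinded to occupation will examine preselected fields at about 400×. The outcome is the number of beating organoids divided by the total, including solid ones. Acetylated tubulin staining will confirm ciliation.
5. We will estimate the difference between group means with a 95% confidence interval, treating the donor as the unit. Hollow fractions will be reported alongside it, since a low score in a line that never opened cannot simply be attributed to dust.

The benefit of pretreatment has not been quantified, and findings differ among laboratories. Before the main run, we will check it locally by splitting pilot lines from both groups between this schedule and an immediate switch. Lines that remain solid may also be tried with other pretreatment lengths, which are unvalidated and will be reported as exploratory.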